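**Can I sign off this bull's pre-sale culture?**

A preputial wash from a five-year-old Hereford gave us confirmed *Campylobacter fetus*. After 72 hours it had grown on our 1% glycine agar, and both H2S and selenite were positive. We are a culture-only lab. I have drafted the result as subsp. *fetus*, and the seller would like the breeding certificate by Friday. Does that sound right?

**Best answer:** Hold the certificate. Subsp. *venerealis* can grow with as much as 1.1% glycine, and its biovar intermedius gives both of your positive reactions. This bull could be carrying notifiable bovine genital campylobacteriosis. Change the draft to "*C. fetus*, subspecies undetermined; *venerealis* not excluded."

You need to see growth at a concentration higher than 1.1% to support *fetus*. Try pouring 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v) plates, counting the blood in the volume. Inoculate two of each from a McFarland 1 suspension and give them about three microaerobic days at 36–37°C.

That spacing is unvalidated and the cutoff is only lightly tested, so run genotyped *fetus*, *venerealis* and intermedius alongside. All three must grow on the plain agar, with *fetus* alone passing 1.1%.

Given your biochemistry, clear growth at 1.2% or more means presumptive *fetus*, and stopping earlier means presumptive intermedius. Since certification depends on the answer, ship the isolate for genetic confirmation whichever way the plates read.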